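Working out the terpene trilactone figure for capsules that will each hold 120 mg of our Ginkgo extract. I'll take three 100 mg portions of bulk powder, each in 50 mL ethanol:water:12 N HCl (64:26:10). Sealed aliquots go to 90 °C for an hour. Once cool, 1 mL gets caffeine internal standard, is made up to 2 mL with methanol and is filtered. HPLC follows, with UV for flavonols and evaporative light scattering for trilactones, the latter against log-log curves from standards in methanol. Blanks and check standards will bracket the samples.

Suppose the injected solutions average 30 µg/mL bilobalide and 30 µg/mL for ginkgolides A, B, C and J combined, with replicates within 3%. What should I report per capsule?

My first question is whether an hour in roughly 1.2 M acid at 90 °C destroys trilactones, since the methanol standards skip that step and wouldn't reveal a loss. But these cage-like lactones are unusually acid-stable. Their weakness, especially bilobalide's, is neutral to alkaline solution, whereas acid favours the closed rings. I'd expect any loss to be small and wouldn't correct for it.

I also wonder about the detector responding to other nonvolatile material in the hydrolysate. The released sugars should run near the front on a reversed-phase column, though, and overlapping flavonols would show in the UV trace, so substantial hidden inflation seems unlikely. The log-log curves handle the nonlinear response, provided I quantify each compound within its calibrated range before summing.

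That leaves the arithmetic. The injected total is 60 µg/mL, or 120 µg/mL before the twofold dilution. Across 50 mL, that is 6.0 mg per 100 mg of powder, or 6.0%. For a 120 mg fill, I'd report 7.2 mg of terpene trilactones per capsule, comprising 3.6 mg bilobalide and 3.6 mg ginkgolides, calculated from the bulk assay.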